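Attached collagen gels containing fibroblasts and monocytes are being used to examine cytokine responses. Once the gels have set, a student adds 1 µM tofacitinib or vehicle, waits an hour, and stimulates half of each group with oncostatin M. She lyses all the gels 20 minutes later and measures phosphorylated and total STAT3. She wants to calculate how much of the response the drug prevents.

Each phospho-STAT3 to total STAT3 ratio consists of a baseline plus any induced signal. Subtracting the matching unstimulated ratio therefore gives the induced signal, V with vehicle and D with drug. The fraction remaining is D/V, so percent inhibition is 100 × (1 − D/V).

This assumes that the dose covers the signaling event. For contraction developing over days, that assumption can fail, and a separate delayed addition is needed. Here the student triggers the signal herself and collects it 80 minutes after dosing. Her single pretreatment and the ordinary calculation are appropriate.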